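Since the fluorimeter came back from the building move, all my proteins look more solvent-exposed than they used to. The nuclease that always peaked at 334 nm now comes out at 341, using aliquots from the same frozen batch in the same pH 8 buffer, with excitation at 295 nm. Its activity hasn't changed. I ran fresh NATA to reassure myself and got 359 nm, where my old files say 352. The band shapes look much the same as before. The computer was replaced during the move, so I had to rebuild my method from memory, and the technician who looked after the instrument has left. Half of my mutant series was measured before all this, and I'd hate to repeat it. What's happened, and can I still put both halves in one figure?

Your proteins are almost certainly fine, and you can very probably combine both halves. NATA has moved by the same 7 nm as the nuclease, which puts the change in the measurement.

An equal shift with unchanged shapes most likely means the emission monochromator lost calibration in the move or its calibration settings were lost with the computer. The other good candidate is spectral correction being switched differently in your rebuilt method, or using a different file. That can also move broad peaks by several nanometers.

1. Before changing anything, save your current settings and record NATA and the nuclease, so you have references for the recent data.

2. Scan the Raman peak of pure water. It should fall near 328 nm with 295 nm excitation, or 397 nm with 350 nm excitation. Spectral correction barely moves this narrow band, so a reading about 7 nm high means a wavelength error. A mercury line, such as 435.8 nm from a fluorescent tube, checks the emission side independently.

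3. If the wavelength is off, run the manufacturer's calibration routine or book a service. Subtract the measured offset from the spectra taken since the move.

4. If the Raman peak is right, compare old and new file headers for correction, slits and polarizers. Try NATA with correction on and off, then process both sets alike. The old computer or the manufacturer may still have the original correction file.

5. Validate the fix by remeasuring the nuclease and two or three early mutants, including your bluest and reddest. Agreement within about 1 nm justifies one figure, with any adjustment stated in the legend.

If you can't recover the old configuration, plot each mutant's shift relative to the reference nuclease measured in the same period, checked with those same repeats. Normalize any overlaid spectra, because absolute intensities are unlikely to have survived the move. From now on, a quick NATA scan each session will give you the same protection your old files just did.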